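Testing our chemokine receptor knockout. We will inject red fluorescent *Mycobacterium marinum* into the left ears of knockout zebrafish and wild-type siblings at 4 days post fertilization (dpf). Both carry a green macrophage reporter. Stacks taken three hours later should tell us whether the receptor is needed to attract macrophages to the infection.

1. Image beyond the ear in infected and mock-injected siblings first. At 4 dpf, macrophages collect around the vesicle, escaping interior counts. They enter less readily than at 3 dpf, judging from qualitative imaging.
2. If many collect outside, try summing the interior and a band covering the excess over mocks. Fix this unvalidated band beforehand and test other widths. Alternatively, inject at 3 dpf, where four-hour interior counts work.
3. Compare each genotype with its own mocks to allow for background cells.
4. Test uninfected tail amputation before calling any defect infection-specific.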